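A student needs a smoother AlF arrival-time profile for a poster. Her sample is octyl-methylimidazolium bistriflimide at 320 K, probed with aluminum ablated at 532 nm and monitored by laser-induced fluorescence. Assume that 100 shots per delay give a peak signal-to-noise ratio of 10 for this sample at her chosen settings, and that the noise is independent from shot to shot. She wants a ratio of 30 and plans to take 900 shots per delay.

**1. When does an estimate of AlF averaging time go badly wrong?**

It goes wrong when the signal for one anion is predicted from another using simulated fluorine exposure. Triflate is more than about tenfold weaker than bistriflimide despite similarly exposed fluorinated groups, and tetrafluoroborate is much stronger than its exposure suggests. In such cases, one alternates the new liquid with the bistriflimide of the same cation and plans from the measured ratio.

**2. Does her estimate depend on that kind of prediction?**

It does not. Her starting figure belongs to the very sample and settings she will use, so it already includes the liquid's response. She is also drawing no conclusion about how much fluorine lies at the surface, so she has no need for a second surface technique.

**3. How many shots should she take?**

With independent noise, the signal-to-noise ratio grows as the square root of the shot count. She therefore needs 100 × (30/10)² = 900 shots per delay. Her calculation is right, and she should record the profile as planned.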